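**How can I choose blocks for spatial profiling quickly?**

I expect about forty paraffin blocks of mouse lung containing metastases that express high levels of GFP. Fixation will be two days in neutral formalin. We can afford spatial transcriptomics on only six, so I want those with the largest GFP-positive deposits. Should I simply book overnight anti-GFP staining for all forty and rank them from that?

**Best answer**

You may be able to rank most of them without antibody. Fluorescence can persist through this processing, as it does with strongly expressed TagGFP2 and mScarlet in vaccinia-infected mouse lung. Experience is mixed between labs, though, and high expression is no guarantee, so test it in your tumors before spending profiling money.

Start with three slides: an unstained section with a known GFP-positive deposit, its immunostained neighbor, and reporter-negative lung, ideally bearing unlabeled tumors. That negative matters because damaged tissue can autofluoresce, and you could otherwise pick blocks for their necrosis.

For the unstained slides, these are reasonable starting conditions:

1. Put them on a hot plate near 60°C and remove them as soon as the wax melts.
2. Try clearing leftover wax in xylene twice for 3 minutes, after checking signal survival on an extra section.
3. Move them through 95% ethanol, then 75%, then distilled water, allowing roughly 3 minutes per bath.
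4. Go straight into aqueous antifade with DAPI. You need no blocking, and heat retrieval might destroy the remaining glow.
5. Use DAPI to find your way on a widefield scope. Set the GFP exposure so that the brightest cells almost saturate, and leave it unchanged for the negative.

Believe cell-shaped signal that stands well above comparable control tissue and reproduces the stained pattern. Spots that also light up in red are probably background. If the antibody finds many more cells, rank by staining. If neither slide shows anything, investigate both expression and the antibody.

Given a good match, screen the rest directly, keeping the next section from each block. Stain that spare before rejecting a dim or blank block, since darkness doesn't prove a lack of GFP, and send the six with the largest confirmed deposits.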